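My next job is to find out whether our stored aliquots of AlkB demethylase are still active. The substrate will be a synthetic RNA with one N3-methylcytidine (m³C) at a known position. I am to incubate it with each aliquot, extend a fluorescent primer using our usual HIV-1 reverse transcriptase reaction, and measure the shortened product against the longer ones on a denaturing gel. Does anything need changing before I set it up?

The polymerase makes me pause. On synthetic m³C RNA, at least in one sequence context, the HIV reaction stops more often than ProtoScript II does. That matters when mapping by mismatches, because a cDNA that ends before the base cannot carry a mutation there. For such a job I would take ProtoScript II in its supplied buffer with 1 mM dNTPs at 42 °C.

But I am measuring the shortened product. Every stop at the site adds to my signal, and better read-through would only weaken the band I need. So the usual procedure fits.

First, I will divide one substrate stock among the stored aliquots, an AlkB preparation known to be active, and a mock treatment without demethylase, all in replicate. An unmethylated RNA of the same sequence will show any pausing unrelated to m³C.

Second, I will give every tube the same incubation and then clean up the RNA, so that the demethylation mixture does not carry over into the extension.

Third, I will anneal the primer on the 3′ side of the site and extend it, holding enzyme amount, dNTPs, temperature and time constant, since these can affect stopping.

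Fourth, I will run the products beside a size ladder, identify the band at the expected position, and image the gel without saturating it.

Fifth, I will calculate the stop fraction as that band's intensity divided by the sum of that band and all longer products. Unextended primer stays out, because it never reached the site. After subtracting the unmethylated RNA's stop fraction, I will express activity as 1 − (treated fraction / mock fraction) and compare each aliquot with the active preparation. A working aliquot should weaken the stop band and increase full-length product.

I am keeping HIV-1 reverse transcriptase and running the assay as planned.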